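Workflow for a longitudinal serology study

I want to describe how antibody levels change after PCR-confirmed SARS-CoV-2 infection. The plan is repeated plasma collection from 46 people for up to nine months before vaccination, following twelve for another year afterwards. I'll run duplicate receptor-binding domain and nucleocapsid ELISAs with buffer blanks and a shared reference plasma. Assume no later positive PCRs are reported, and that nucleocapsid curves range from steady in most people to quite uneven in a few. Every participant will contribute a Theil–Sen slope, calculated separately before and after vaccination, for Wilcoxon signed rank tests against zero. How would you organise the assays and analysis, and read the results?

Let's follow the antibody from the person to the slope. Infection raises it, clearance removes it, and an unnoticed reinfection could top it up. Theil–Sen resists isolated spikes, although a sustained step can flip someone's slope. To hide substantial waning, though, we would need that in a sizeable share of our 46 people. We have only a few uneven curves, which could also reflect assay noise, so excluding them would select on the outcome for little gain. Among twelve people, each matters more.

From blood to freezer, little IgG is lost if we aliquot once. On the plate, antibody beyond the binding capacity washes away uncounted, so saturation could flatten a real decline, especially after vaccination. We dilute into the reference curve's working range and keep each person's samples together, in shuffled positions, so plate drift cannot become a time trend.

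Finally, the slope discards the curve's shape. Mixing the vaccine rise with the later fall could cancel both, so we fit log reference units from roughly a month after infection or vaccination, report the rise separately, and end that segment at any booster.

So we go ahead with everyone included, reporting median slopes, confidence intervals and Wilcoxon tests for each antigen and period. As a secondary check, we omit people with sustained rises against both antigens before vaccination, or against nucleocapsid afterwards. We expect receptor-binding domain antibodies to wane modestly, jump with vaccination and decline again. Spike-only vaccines should leave nucleocapsid unboosted, and a nonsignificant slope means no detected change over that interval.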